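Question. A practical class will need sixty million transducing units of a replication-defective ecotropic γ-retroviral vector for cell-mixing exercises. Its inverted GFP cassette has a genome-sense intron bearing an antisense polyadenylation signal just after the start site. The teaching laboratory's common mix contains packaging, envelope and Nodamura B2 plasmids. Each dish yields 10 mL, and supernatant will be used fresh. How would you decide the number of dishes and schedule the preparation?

Model answer. Freeze–thaw losses need no allowance, because the stock will never be frozen.

The estimate does depend on a general-purpose recipe being applied to a construct with its own built-in correction. Such recipes carry ingredients for faults that a particular design may no longer have. An ingredient that is normally a net gain can then become a net loss, and the design's expected performance ceases to apply.

B2 is in the mix to counter double-stranded RNA, which this intron already forestalls. The intron alone gives about one to a few million units per mL, suggesting six dishes at the low end. Adding B2 reduces that titer, perhaps by getting in the way of genome packaging. Six dishes made with the common mix could therefore leave the class short, and there is no dependable correction factor.

I would make a separate mix without B2, and schedule a pilot with it several weeks ahead. From wells under 20% positive, I would calculate titer as positive fraction × cells seeded ÷ supernatant volume in mL. The dish count is sixty million divided by the yield in 10 mL, plus a margin, so a million units per mL would call for about eight. The early pilot leaves time, if titer is low even without B2, to check for competing splice sites around the packaging signal and change the backbone.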